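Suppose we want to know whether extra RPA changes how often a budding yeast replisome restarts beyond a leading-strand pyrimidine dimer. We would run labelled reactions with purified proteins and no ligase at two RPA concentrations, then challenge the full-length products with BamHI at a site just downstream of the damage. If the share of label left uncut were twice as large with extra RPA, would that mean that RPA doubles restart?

Start from what carries the label. Let P be the full-length signal in re-primed daughters, G that in lagging-strand daughters, and T the total before digestion. If fractions a and b of those two classes escape cutting, the resistant share is

R = (aP + bG) / T.

Re-primed daughters escape when the site lies in their single-stranded gap. Reading R as restart assumes that b is zero, but in this system some lagging-strand daughters survive too. R therefore overstates restart, and a doubling could come from either term.

Separating the terms requires something that differs between them, and their nascent strands do. Resolve the survivors on a native gel, then in a denaturing dimension. Stalled and restart strands belong to aP, while Okazaki fragments belong to bG. Verify that the stalled and restart strands are absent with undamaged template and, separately, without Mcm10.

Gaps ending before the site are lost, so the restart signal is a lower bound. Compare restart-strand signal divided by T at both concentrations, and report that change in detectable restart instead of the change in R.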